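A hasty reader, seeing more nerve-marker staining around a cultured piece of retina, would conclude that more nerve fibers had regrown. But after a loss of blood supply, more support cells crawl out of the tissue, and some bear the same marker. It takes a second stain to tell them apart.

A similar surprise awaits anyone counting rat T cells by the surface protein CD4. Unlike their mouse counterparts, many B cells in rat spleen display it and swell the total. In both cases, a trusted badge turns out to have other wearers in a new setting.

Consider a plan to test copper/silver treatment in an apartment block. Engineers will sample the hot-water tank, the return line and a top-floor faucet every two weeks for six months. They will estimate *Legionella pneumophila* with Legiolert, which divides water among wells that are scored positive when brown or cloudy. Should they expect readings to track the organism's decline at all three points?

The badge here is the altered well, and its other wearers are bacteria that also grow in the medium. Like the support cells and B cells, they add to the target's tally. The difference is that a new setting can be as close as the next fixture. Readings might track the organism faithfully at two points, while an unrelated resident of the faucet creates an apparent pocket of resistance.

Because false positives can saturate one location's trays on date after date while another's are genuine, a single validation won't serve. Before any tray is discarded, the laboratory should sample random positive wells of both sizes, under BSL-2 containment, for a species-specific PCR test. If all pass, it can report the estimate and the number checked. Otherwise, it should test the remaining positives and recalculate from confirmed wells before anyone judges the treatment.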